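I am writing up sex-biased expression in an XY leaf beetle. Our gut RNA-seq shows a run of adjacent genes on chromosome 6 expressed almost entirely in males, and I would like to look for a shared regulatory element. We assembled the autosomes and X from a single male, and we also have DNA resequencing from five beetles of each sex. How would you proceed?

Hold the motif search until you know whether females have these genes. RNA cannot distinguish a silent gene from an absent one, and part of your male's Y may have been joined to chromosome 6.

Use the resequencing data. Normalise each beetle to autosomal coverage, keep positions with no reads, and divide mean female by mean male depth in windows across the genome. Autosomes should sit near 1 and X-specific regions near 2. If your cluster drops below roughly 0.3, consistently across individuals, it is candidate Y. Test it by genomic PCR in both sexes, with a control amplicon to show that the female DNA amplifies.

If the product is male-specific, remove the block from your autosomal analysis and describe its genes as Y-linked. Their absence from females would explain the expression pattern.

A higher ratio does not clear the cluster. Mismapped reads can lift true Y above the cutoff, and a young Y resembling the X can give nearly equal depth. Pursue regulation once both depth and locus-specific PCR support its presence in females.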